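How much can something do while officially off? Yeast carrying a potent enzyme behind a sugar-controlled gene switch can grow poorly even on the repressing sugar. The switch probably leaks, and a few enzyme molecules are enough to matter.

An adrenergic receptor with a mutation said to disconnect it from signaling still produces a sizeable calcium response when overexpressed. Abundance and amplification probably magnify what function remains. Both cases turn a reduction into a false zero.

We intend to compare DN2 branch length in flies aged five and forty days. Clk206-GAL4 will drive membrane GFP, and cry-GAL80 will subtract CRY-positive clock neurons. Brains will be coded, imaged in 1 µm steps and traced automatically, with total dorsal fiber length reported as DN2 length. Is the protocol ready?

The measurement depends on complete suppression, yet any surviving activity can build into a visible output.

| Case | Presumed off | Output that persists |
|---|---|---|
| Yeast | Repressed gene | Growth inhibition |
| Receptor | Mutant signaling | Calcium response |
| Fly | GAL4 in CRY-positive cells | GFP in neighboring fibers |

DN2 length will read high, and aging in the neighbors could be mistaken for aging in DN2s.

The protocol needs revision. GAL80 can fail across whole groups that express the gene supplying its promoter, and here s-LNvs and DN1as stay labeled.

- At both ages, retain every parent cell type until counterstaining shows that it lacks GFP.
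- Identify somata by position and anti-PER.
- Exclude the known s-LNv and DN1a arbors, and omit inseparable overlaps.
- Measure the remaining branches, and confirm them with an independent, narrower DN2 driver.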